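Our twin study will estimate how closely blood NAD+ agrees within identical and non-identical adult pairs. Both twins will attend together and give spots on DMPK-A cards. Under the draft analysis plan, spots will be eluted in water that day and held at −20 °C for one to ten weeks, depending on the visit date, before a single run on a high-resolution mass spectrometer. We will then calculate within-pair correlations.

Correlations calculated this way could mistake shared freezer time for family resemblance. Such eluates reach roughly 1.5 to almost 3 times their initial NAD+ reading within a couple of months. If enzymes carried over from the spot are the cause, freezing alone is not enough to stop them. Adding two volumes of acetonitrile before freezing does prevent the increase, while later addition leaves it in place. We will therefore add the solvent at elution, and replace any sample stored in water with a validated spare spot or a repeat collection.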